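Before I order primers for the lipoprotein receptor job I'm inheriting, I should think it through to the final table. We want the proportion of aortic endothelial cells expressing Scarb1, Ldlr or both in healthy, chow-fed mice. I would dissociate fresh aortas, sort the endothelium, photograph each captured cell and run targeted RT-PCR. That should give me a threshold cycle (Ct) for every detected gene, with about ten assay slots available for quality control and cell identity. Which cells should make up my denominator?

I can't simply use cells free of other lineages' markers. With this assay, freshly isolated mouse aortic endothelium shows the smooth muscle gene Myh11 across the population, at far below muscle levels. My denominator would vanish. The essential addition is therefore a smooth muscle sample from the very same digest, to show me what strong Myh11 looks like.

I'll order intron-spanning primers so that genomic DNA doesn't mislead me. My first pass will require one cell in the photograph, expression of the housekeepers Gapdh and Hprt, and no unrelated markers such as leukocyte Ptprc.

Then I'll put Myh11 Cts on one axis for the muscle and for candidates expressing endothelial Cdh5, remembering that later means less. Mostly negative candidates would send me back to strict exclusion. Any within the muscle range get flagged as ambiguous. A weakly positive group well clear of the muscle lets me filter by amount, though any carried-over RNA will stay in the data.

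Lacking an accepted threshold, I'll first try halfway between the two median Cts, as long as that lands in an obvious gap. Candidates with later or undetected Myh11 stay, and cells strong for both lineages go. I'll redo the Scarb1 and Ldlr proportions with the line moved a cycle or two each way, and report any altered conclusion as dependent on the cutoff.

For confirmation, I want the endothelial genes Gpr116 and Eltd1 present, and Lgr6 and Mrgprf low or absent, after checking that my muscle cells do express those last two. A population failing this gets set aside.

Reading over my shoulder, our technician asks, "Does anybody actually know why the Myh11 is there?"

I tell her the source hasn't been pinned down. The endothelium could transcribe it, or it could come from muscle during digestion. A weak signal alone doesn't demonstrate two cells in a chamber or a cell changing type. I'm adding the muscle gate to the sort and ordering the primers.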